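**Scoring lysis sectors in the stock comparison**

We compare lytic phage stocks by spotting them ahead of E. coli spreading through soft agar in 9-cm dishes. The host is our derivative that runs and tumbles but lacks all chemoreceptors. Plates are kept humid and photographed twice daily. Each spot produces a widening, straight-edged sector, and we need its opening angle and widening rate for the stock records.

1. Check the host's genotype, because it determines how to read the edges. With chemotactic hosts, leftover attractant can steer the flanks together, making a widening sector temporary and calling for a much larger plate. This host has no chemoreceptors and cannot follow that gradient, so use the ordinary dishes and straight-line fits.
2. Mark both sector edges where they meet the colony front in each photograph. Using the front keeps later lysis in the interior out of the measurement.
3. Exclude photographs taken after the colony touches the wall, since it is no longer expanding freely.
4. Fit a line to each edge and record the angle between them. Glance at the residuals, as with any fit, to catch tracing errors.
5. Plot gap width against time and report the slope as the widening rate. Record front speed too, because it affects that rate.
6. Compare stocks across replicate plates at matched dose, agar concentration and temperature, so that differences reflect the phage. Enter the host and observation period alongside the values.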